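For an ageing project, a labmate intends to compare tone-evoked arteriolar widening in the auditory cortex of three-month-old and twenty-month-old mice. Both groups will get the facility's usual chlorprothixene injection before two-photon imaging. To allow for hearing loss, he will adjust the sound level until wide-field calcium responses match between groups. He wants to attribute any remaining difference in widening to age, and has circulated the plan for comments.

The main weakness is the sedation. In young adults, chlorprothixene suppresses sound-evoked dilation severely with hardly any change in wide-field calcium, so matching calcium does not put the vessels on an equal footing. That picture rests on example recordings rather than a measured average, and it has not been established for old mice. The drug could hide an age difference by flattening the young group's response, or create one by affecting the groups unequally.

There is also no uniform result across labs. He should take a few mice of each age and revisit the same arterioles on three separate days, once awake, once sedated and once under 1% isoflurane, noting baseline diameter and evoked widening each time.

If awake imaging proves impossible, about 1% isoflurane is the alternative to try. In young mice it exaggerates and delays dilation, and he would need the pilot to learn what it does in old ones.

His question concerns how normal coupling changes with age, so he should habituate both groups and image them awake.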